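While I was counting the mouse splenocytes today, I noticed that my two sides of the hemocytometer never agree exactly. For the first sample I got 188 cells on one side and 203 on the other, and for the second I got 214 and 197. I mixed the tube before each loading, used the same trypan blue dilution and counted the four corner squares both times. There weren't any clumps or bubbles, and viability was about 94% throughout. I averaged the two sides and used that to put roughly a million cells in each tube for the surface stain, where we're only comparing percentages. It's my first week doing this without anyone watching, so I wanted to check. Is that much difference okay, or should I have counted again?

That much difference is fine, and you didn't need to count again. Your two sides differ by about 8% in both samples, which is what you'd expect from chance alone.

Cells settle into the grid at random, so a count naturally varies by about its square root. For 200 cells, that is about 14 on each side, and the gap between two sides will often be 20 or so. Your gaps of 15 and 17 are entirely ordinary. Averaging was the right thing to do, and with about 400 cells counted per sample, the counting error on each average is only around 5%. A surface stain read as percentages won't be affected by whether a tube holds 0.9 or 1.1 million cells, and 94% viability is a good prep.

For future counts, these rules of thumb will do:

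1. Aim for roughly 100 to 400 cells across the four corner squares, and adjust the dilution if you're far outside that.
2. At around 200 cells per side, remix and reload if the sides differ by more than about 40 cells, or 20%.
3. Reload if you see clumps, bubbles or a badly filled chamber, and count within about five minutes of adding trypan blue, since it gradually kills cells.

Your technique sounds right, so carry on as you are.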